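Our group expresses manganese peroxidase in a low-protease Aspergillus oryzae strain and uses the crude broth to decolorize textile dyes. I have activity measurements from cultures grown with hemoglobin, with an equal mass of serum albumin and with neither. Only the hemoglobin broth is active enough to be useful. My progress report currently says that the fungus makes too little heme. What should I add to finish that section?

That sentence could credit heme for something protein did. In Aspergillus niger, even with the protease regulator prtT deleted, soy protein and skim milk can replace hemoglobin while hemin may achieve nothing. Albumin replaces it poorly, so your comparison leaves both explanations open. Reports conflict and your species differs, which makes a direct check necessary.

Grow cultures with soy at 5 g/L and milk at 7.5 g/L, bracketing both doses. Use 50 g/L stocks given 15 minutes in the autoclave. Alongside them, run filter-sterilized hemoglobin at equal protein doses, no supplement, fresh hemin, and fresh hemin with soy. Keep 5 g/L casamino acids in all of them and measure activity on four successive days.

After blank correction, divide each protein's increase over the unsupplemented culture by hemoglobin's increase on the same day. If the ratio approaches or exceeds one, report that the host's own heme supports that titre. Propose improving heme supply only if hemin gives a benefit. Because you use crude broth, the purification burden of soy or milk should matter little.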